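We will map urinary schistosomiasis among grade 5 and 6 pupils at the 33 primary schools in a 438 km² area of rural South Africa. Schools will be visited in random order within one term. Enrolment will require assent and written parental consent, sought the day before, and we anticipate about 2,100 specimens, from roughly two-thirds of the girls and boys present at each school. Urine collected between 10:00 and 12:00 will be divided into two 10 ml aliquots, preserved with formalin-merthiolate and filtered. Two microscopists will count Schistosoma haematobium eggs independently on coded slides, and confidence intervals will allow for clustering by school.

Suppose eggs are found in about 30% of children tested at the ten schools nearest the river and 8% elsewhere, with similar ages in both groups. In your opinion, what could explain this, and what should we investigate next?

The microscopists will be counting large, terminal-spined eggs, which little else in urine resembles. Crystals and debris could cause occasional errors, but with coded slides these should not follow the river. A single urine collection will miss some light infections, although your collection time and two aliquots help. If true prevalence were equal everywhere, you would need to miss nearly three-quarters of infections at distant schools even with perfect detection near the river. That is implausible unless infections there were much lighter, which would itself suggest less exposure.

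The third of pupils who do not take part could also matter, since children with blood in their urine might be keener to enrol. However, even if every non-participant near the river were uninfected, prevalence there would still be about 20%. Non-participants elsewhere would then need a prevalence of about 44%, against 8% in their tested classmates, to erase the gap. Such strong, opposite selection is very unlikely, although participation could shift either estimate by a few points. Random visiting order also makes season an unlikely explanation.

The likeliest explanation is therefore greater transmission near the river, where children swim, bathe or wash in water harbouring infected Bulinus snails. Next, I would map homes and actual water-contact sites, including pools, tributaries and dams, and survey those sites for snails shedding cercariae, confirming the parasite species. Ask about water contact, piped water, previous residence and recent praziquantel, and check whether egg counts also rise towards the river. Treat infected children, and use the school results to plan mass treatment.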